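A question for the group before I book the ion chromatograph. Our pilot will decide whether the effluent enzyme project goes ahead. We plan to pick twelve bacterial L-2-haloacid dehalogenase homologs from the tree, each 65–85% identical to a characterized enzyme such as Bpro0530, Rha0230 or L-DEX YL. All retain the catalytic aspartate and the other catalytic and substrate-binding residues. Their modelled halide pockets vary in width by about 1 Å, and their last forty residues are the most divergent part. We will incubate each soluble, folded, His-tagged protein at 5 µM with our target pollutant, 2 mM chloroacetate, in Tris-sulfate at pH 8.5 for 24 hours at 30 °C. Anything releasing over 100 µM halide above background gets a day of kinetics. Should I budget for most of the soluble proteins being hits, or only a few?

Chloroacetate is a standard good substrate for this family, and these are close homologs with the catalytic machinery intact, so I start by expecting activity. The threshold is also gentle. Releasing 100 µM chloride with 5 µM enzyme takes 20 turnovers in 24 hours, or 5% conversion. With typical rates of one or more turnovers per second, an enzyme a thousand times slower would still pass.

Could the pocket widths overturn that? They would have to all but abolish the family's ordinary reaction in many of the twelve. A spread of 1 Å is comparable to side-chain uncertainty in a model, and every candidate keeps the residues that bind the substrate and displace its chloride. If the target were fluoroacetate, which only some members attack, close kinship would be a poor guide. With chloroacetate I am asking for the activity that the reference enzymes share.

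That also answers most of the worry about the tails. Those reference enzymes differ considerably in sequence and all still dechlorinate. A changed tail might alter rate or stability, but I am counting only soluble, folded proteins, and at a normal rate even a few minutes of activity would clear the threshold. Neither pH 8.5 nor 30 °C is harsh for this family.

I would book the chromatograph and budget for most of the soluble proteins being hits, around nine in ten. If all twelve are soluble, allow ten to twelve days of kinetics. The exact fraction is a judgement, but a majority is very likely. Exchange any protein stored in chloride into the Tris-sulfate buffer first, so that a 100 µM increment is easy to measure.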